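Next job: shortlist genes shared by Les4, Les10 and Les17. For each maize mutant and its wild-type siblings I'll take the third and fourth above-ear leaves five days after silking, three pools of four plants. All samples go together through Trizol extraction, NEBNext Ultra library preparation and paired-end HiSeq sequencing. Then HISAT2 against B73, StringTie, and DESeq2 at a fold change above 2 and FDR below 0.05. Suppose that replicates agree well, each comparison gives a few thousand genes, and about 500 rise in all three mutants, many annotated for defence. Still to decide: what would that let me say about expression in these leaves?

The obvious reading is that the three mutants share a set of about 500 transcripts that are more abundant than in their wild-type siblings, with defence genes prominent among them.

Could library preparation, sequencing or alignment have manufactured that pattern? These steps do favour some transcripts over others according to length, GC content and similarity to B73. However, each gene is compared with itself across samples processed together, so those biases largely cancel. To create this list, a bias would have to follow genotype, exceed twofold, recur across replicate pools and point the same way in all three mutants. There is no separate processing batch to do that. Siblings also share most of their genetic background, so mapping differences should be concentrated near each selected locus. They might affect a few genes, but would not produce hundreds of shared increases with a defence theme.

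The expression reading holds. I can say that, in the third and fourth above-ear leaves five days after silking, each mutant differs from its wild-type siblings at a few thousand genes, and that about 500 are raised more than twofold in all three at an FDR below 0.05 in each comparison. This is consistent with a common defence-related response in these lesion mimics. I'll take those genes as the shortlist, tabulate their three fold changes and rank them by the smallest, so that the strongest shared responses come first.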